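Dear student,

Can a result be repeatable and still mislead? Enclose an enzyme in a lipid bubble, making a nucleotide needed to copy its gene, and inactive genes in nearby bubbles get copied too. The nucleotide probably leaks, advertising activity where there is none.

Likewise, a red reporter meant to stay within certain root cells can spread next door, mimicking gene expression. Independent plant lines repeat the error because they share the construct. Both signals stray from what they supposedly mark. Now consider your plan.

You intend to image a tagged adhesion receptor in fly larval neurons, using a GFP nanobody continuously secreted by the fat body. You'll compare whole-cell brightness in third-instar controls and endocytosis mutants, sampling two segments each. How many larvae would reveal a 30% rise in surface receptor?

Your signal can stray too, although inward, still attached to its receptor. Endosomes could then be credited with surface receptor, as those neighbours were credited with activity. Controls would read too high, and extra larvae might only strengthen a backward conclusion.

Such nanobodies record past exposure. Impaired uptake dims a comparable worm reporter, probably because its fluorescence is largely internal. For flies this needs checking, so run a pilot before fixing numbers. Sum punctate and diffuse green separately, and identify the puncta with Rab7 and AP-2 markers. If endosomes dominate, abandon whole-cell brightness as your surface measure. Calculate sample size from the between-larva variation of a surface-selective readout, such as pHluorin.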